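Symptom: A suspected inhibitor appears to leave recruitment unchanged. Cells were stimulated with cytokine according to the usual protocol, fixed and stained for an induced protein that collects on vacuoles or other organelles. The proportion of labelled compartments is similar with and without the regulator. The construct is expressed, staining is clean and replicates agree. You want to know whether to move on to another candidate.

Possible causes: Routine stimulation may generate enough target to swamp the regulator. Yes-or-no scoring also ignores partial loss. Controls well below 100% positive offer no reassurance, since the fraction can plateau there.

Remedy: Lower the cytokine first. Run a dilution series in controls and locate the onset of dependable loading. For IFNγ, cover 0.1–200 U/ml plus zero, as the useful dose may be hundreds of times below your usual one. Test active regulator, inactive mutant and vector near that onset, along the slope and at the usual dose. Confirm equivalent target expression.

Next, quantify brightness. Pick 20–40 compartments per condition per experiment without viewing the target channel. Use identical, unsaturated exposures and subtract background. Express inhibition as 1 − (mean active signal / mean control signal), with confidence intervals across experiments.

Decision: Move on if intensity is unaffected across the responsive doses.

Limits: Evidence for the dose window is sparse, so determine yours directly. Skip titration if recruitment does not depend on the cytokine or your claim covers only the high dose.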